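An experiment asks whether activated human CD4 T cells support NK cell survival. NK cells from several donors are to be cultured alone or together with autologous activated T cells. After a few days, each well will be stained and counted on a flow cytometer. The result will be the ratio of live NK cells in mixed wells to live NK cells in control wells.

**1. What would a quick CD3−CD56+ count get wrong?**
It would understate the ratio and could hide a benefit. NK cells can acquire CD3 during contact, so up to roughly two in five may leave the gate in mixed wells while controls lose none. They can also become CD4-dim, so excluding CD4 can make matters worse.

**2. How should the cells be identified?**
Above all, label NK cells with CFSE before mixing, including controls, and keep T-only wells. Disperse conjugates with EDTA and pipetting, gate live singlets, select dye-positive cells allowing for division, and confirm NK markers. Apply CD3 and CD4 last, removing only events as bright as the T cells sharing that well. Limits taken from NK-only controls are too strict. Use this inclusive count on both sides of the ratio.

**3. How do you learn whether it mattered?**
Compute 1 − (strict count/inclusive count) for every donor. The published evidence is narrow, covering autologous, bead-activated cells, so your own value is the guide. Without a shift, the usual gate will do.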